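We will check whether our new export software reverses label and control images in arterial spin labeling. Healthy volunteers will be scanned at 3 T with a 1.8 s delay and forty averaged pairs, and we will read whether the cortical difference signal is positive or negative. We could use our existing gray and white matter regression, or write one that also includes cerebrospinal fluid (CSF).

Review: Noise might seem a threat, but forty pairs are ample for a cortex-wide average.

The existing fit does omit a source, which ordinarily enlarges those retained. Air pollution models that omit gas combustion can likewise overstate garbage burning, probably by reassigning shared markers. Here, labeled water in CSF may well inflate the cortical signal by roughly 10%. Yet only the sign is wanted. A signal enlarged by a tenth keeps its sign, and reversing the images flips tissue and fluid contributions together.

Use the existing regression. Average the gray matter coefficient across cortex, and accept the export order if nominal control minus label is positive.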